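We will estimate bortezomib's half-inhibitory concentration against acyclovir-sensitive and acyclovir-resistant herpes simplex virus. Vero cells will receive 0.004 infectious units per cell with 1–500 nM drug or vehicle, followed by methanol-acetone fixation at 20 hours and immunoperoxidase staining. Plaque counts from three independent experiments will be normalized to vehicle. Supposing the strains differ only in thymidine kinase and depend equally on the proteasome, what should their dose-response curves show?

Thymidine kinase matters to acyclovir because it performs the first phosphorylation that activates the drug. Bortezomib needs no such activation and acts on the host proteasome, and the viral kinase is largely dispensable in cultured Vero cells. The remaining question is whether your assay reports that shared dependence faithfully.

Bortezomib does eventually kill cells, which could reduce plaque counts without a specific antiviral effect. However, proteasome inhibition develops within roughly an hour or two and affects the earliest steps of infection, whereas substantial death in a confluent Vero monolayer generally takes a day or more. To account for a halving of plaques, a large share of the cells would have to be lost or disabled by 20 hours at the midpoint concentration. Some stress near 500 nM is plausible, but extensive loss at low nanomolar doses is unlikely, and gaps would be visible in the fixed monolayer.

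The cells could also deplete the drug at the bottom of your range. Roughly 200,000 cells with a million proteasomes each contain about 0.3 pmol of target, against 0.5 pmol of drug in 0.5 ml at 1 nM. That could nudge the apparent midpoint upward, but it fades by tens of nanomolar and affects both strains equally.

Finally, those cells would receive about 800 infectious units. Over roughly 2 cm², that places foci about 0.5 mm apart, against diameters of perhaps 0.1–0.2 mm at 20 hours. They should be countable by immunostaining, with only modest merging.

You should see essentially superimposable curves, falling from the vehicle level toward few or no plaques, with a ratio of half-inhibitory concentrations near one. My rough expectation is a shared midpoint in the single digits to tens of nanomolar. Acyclovir resistance should confer no cross-resistance to bortezomib.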